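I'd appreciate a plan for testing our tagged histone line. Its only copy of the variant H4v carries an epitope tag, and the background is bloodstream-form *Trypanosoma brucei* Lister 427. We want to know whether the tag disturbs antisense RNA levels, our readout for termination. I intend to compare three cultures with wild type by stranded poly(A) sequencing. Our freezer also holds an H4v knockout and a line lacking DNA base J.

Add stranded rRNA-depleted libraries, because even a completely inactive H4v would pass your current test. In your background, deleting H4v raises antisense almost twofold throughout transcription units, and only depleted libraries show it. Keep the poly(A) libraries too, since they alone reveal the peaks near termination sites when J is absent.

Thaw both null lines as positive controls. With three cultures of all four strains, and each DNase-treated RNA shared between the two preparations, you'll have 24 libraries.

Tally reads running against each unit in 5 kb windows spaced 1 kb apart, and convert them to reads per million mapped reads. Divide each line's poly(A) values by wild-type poly(A) values, and its depleted values by wild-type depleted values. Lay the ratios over the unit boundaries and assess peaks and unit-wide rises separately.

If the controls show their patterns and the tagged line stays flat in both, report no detectable antisense change. If it rises beyond culture-to-culture variation in either, treat the line as affected.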